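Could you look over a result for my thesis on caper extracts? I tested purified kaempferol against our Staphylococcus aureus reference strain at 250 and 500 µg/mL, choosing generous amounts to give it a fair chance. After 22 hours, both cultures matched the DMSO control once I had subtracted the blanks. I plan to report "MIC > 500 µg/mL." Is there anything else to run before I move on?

Readings like yours arise either when a compound is inactive or when both doses overshoot its effective range. Some flavonols stop growth at their MIC yet allow it at two to four times that concentration. Laboratories disagree about kaempferol, so check your strain directly.

Run doubling dilutions from 8 to 512 µg/mL with matched DMSO, and read them all. Report the lowest that reproducibly prevents growth, plus any higher ones that fail. Claim "MIC > 512" only if every well grows. For now, your MIC is undetermined.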